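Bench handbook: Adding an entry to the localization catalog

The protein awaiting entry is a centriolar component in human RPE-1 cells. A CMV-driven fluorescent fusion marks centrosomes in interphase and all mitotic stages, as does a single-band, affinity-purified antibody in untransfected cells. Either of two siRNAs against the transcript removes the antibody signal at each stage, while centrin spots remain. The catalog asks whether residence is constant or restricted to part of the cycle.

1. Review specificity first. Overexpression and antibody cross-reaction can each mimic permanence, and filming an endogenous tag is needed when neither has been excluded. Here, depletion removes the staining while centrioles remain, which shows that the antibody reports the native protein.

2. Score stained, untransfected cells by stage as usual, using depleted cells to set background, so that each stage has its own evidence.

3. Enter the residence as constant, attaching cell counts and depletion images. Genetically validated staining supports that entry without a new cell line.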